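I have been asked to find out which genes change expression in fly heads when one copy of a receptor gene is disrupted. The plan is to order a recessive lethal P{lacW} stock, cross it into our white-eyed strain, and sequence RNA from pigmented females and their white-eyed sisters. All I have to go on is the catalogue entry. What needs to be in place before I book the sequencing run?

My gene list will only mean something if the pigmented females carry the receptor allele. Mini-white reports an insertion anywhere. In one copy of a P{lacW} stock, a second insertion separates on backcrossing and gives redder eyes than the true allele. I don't know how common that is, but choosing red flies could have me sequencing the wrong mutant, and pooling could give me a mixture.

I'll backcross carrier females for at least six generations, with a separate line for every shade seen at matched age and sex. Then I'll test single flies with one primer in the transposon and one in the receptor gene, alongside transposon-internal and genomic reactions. The original stock and recipient strain will be my controls.

Lethality won't settle it, since both lines can be homozygous lethal. A wrong line can even have raised target mRNA, for unknown reasons, so it would be no neutral control. Because I want to attribute expression changes to one gene, I'll also check copy number. I'll book sequencing once I have a junction-positive line, whatever its shade.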